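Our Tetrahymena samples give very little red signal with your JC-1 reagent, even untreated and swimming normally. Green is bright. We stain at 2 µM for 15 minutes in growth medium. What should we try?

Try staining in a simple buffer first. The likeliest problem is that too little dye is reaching the mitochondria, since JC-1 only turns red once concentrated and components of rich medium can bind it. Normal swimming makes widespread depolarization unlikely.

Pellet log-phase cells gently (about 600 g for 2 minutes), wash into 10 mM Tris or HEPES at pH 7.4, and remove the supernatant promptly before they swim back up. Compare 2, 5 and 10 µM for 30 minutes in the dark at their growth temperature, using a few hundred thousand cells per mL. Keep the suspension shallow for aeration and the time in buffer consistent, since starvation affects mitochondria. Dilute the DMSO stock with vigorous mixing just before use, keeping DMSO below 0.5%, because JC-1 precipitates easily.

For each concentration, include a sample with 10 µM CCCP or FCCP, and run unstained cells too. Choose the lowest concentration that gives clear red signal, loses it with uncoupler and leaves the untreated cells swimming.

The next possibility is detection. Red emission peaks near 590 nm, so use a PE channel on a cytometer, or about 535 nm excitation and 590 nm emission on a plate reader. A FITC bandpass filter will miss it, and too much compensation can erase it.

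A look under the microscope is the quickest way to separate these causes. Red mitochondria in rows beneath the cell surface mean staining works and your instrument settings need attention. Green rows or diffuse green suggest underloading. Large round spots are probably food vacuoles holding ingested dye, in which case spin particles out of the staining solution. Image live cells, slowed with methylcellulose, because fixation destroys the signal.

If red appears but fades after washing, the cells may be pumping dye out, so read immediately. If it stays weak throughout, switch to TMRM or TMRE at 50 to 200 nM, which needs no aggregation, and keep the uncoupler control.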